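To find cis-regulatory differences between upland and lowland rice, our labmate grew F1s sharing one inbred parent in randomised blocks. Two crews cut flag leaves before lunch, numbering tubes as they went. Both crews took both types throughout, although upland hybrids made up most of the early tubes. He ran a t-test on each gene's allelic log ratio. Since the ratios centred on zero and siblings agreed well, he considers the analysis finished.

Those checks support his counting, but they cannot rule out an effect of when the leaves were cut. Alleles can react unequally to changing field conditions, so even a short harvest may alter more ratios than ecotype does. For a steady trend, his estimate is biased by the slope multiplied by the gap between the ecotypes' mean collection times.

Fortunately, the tube numbers preserve the order. He should plot ecotype against order for each crew to confirm the overlap, then replace the t-tests with a precision-weighted regression:

log2(non-tester/tester) = ecotype + block + crew + cubic in order within crew.

Here the tester is the shared parent. With few samples, he should simplify the curve. How much rice ratios drift is not well established, so he should count the genes responding to order and to ecotype, and compare ecotype estimates with and without adjustment.

Only the overlap makes this repair possible. Back-to-back groups would have required fresh samples. Next season, he should plant the ecotypes in adjacent pairs and alternate between them.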